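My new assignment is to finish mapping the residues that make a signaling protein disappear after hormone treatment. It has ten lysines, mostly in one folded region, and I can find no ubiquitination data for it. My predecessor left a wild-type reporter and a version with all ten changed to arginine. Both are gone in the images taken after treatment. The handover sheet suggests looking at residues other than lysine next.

I can't dismiss the lysines yet. Ten simultaneous changes could include one that protects the protein and others that undo the protection. A damaged fold is one possible reason, though I have no proof and no idea how often this occurs. Restoring lysines one by one to that mutant would carry the same risk.

What I need most is a clean background. Conservation and surface exposure offer only weak rankings, and ten candidates are manageable, so I'll make all ten single arginine mutants from wild type.

I also need images from before treatment. If the old mutant starts faint, its later absence tells me very little. If it starts bright, I still need the singles.

For each independent line, I'll count the fraction of comparable cells retaining signal at a fixed time after hormone addition. An occasional positive line won't convince me. If every single fails, I'll try small combinations in case the lysines substitute for each other. Any hit gets a localization check, and I won't call it a ubiquitin attachment site without biochemistry.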